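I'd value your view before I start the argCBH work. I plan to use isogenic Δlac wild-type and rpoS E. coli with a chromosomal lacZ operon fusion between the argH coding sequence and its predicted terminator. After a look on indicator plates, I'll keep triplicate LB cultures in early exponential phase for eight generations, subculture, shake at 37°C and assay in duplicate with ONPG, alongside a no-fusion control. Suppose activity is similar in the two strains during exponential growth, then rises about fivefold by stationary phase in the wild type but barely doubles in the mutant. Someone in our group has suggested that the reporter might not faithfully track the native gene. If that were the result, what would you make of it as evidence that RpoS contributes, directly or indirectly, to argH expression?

Let me think about what the reporter would have to do to fool you. It sits in the chromosome, after the argH coding sequence and before the terminator, so it reads the transcription that has just passed through argH, with native promoters and copy number. The coding sequence is intact, so you shouldn't be disturbing arginine synthesis either.

The insertion could alter message stability, and β-galactosidase is stable enough to accumulate as growth slows. But both strains carry the same construct and make the same enzyme, so those effects should be largely shared. They might account for some of the mutant's doubling. To explain the gap between strains, you would need something peculiar to the reporter that depends on RpoS and appears only late in growth. Nothing here points to that, and the matching exponential activities argue against a general difference in making the enzyme. Your eight generations dilute enzyme carried over from the inoculum roughly 250-fold, and the no-fusion control covers background.

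That leaves the wild type about two and a half times higher in stationary phase, just when RpoS is most active. With consistent triplicates and activity normalised to cell density, that is well within what an ONPG assay resolves.

I would take it as good evidence that RpoS contributes, directly or indirectly, to the stationary-phase rise in argH transcription, with a smaller part of the rise occurring without it.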